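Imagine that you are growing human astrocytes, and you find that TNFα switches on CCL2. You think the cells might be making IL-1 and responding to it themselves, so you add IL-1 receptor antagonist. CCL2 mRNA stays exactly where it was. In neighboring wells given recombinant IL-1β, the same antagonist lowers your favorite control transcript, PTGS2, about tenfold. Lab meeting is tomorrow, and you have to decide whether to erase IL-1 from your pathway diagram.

Prove that you can block IL-1's induction of CCL2 before you erase anything. Two genes can need vastly different amounts of one cytokine, so a trickle of receptor activity might let PTGS2 collapse while CCL2 sits at its ceiling. Map CCL2 against IL-1β, all the way down to no response. Pick a fully inducing dose that covers the cells' likely exposure, and increase the antagonist, within nontoxic limits, until CCL2 approaches baseline. Now try TNFα again with that control beside it. Only then does an unmoved CCL2 argue against the receptor's involvement.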